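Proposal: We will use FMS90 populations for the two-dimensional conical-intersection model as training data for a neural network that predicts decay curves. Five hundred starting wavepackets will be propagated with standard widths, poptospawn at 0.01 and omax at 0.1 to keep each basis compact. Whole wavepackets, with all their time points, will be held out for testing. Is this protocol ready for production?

Review: Leakage between training and test data is the obvious concern, but holding out whole wavepackets deals with it.

I am more troubled by economising with a threshold that has two contrary duties. Such a threshold works only in the middle of its range, because towards either end one of its conditions turns away good candidates.

At 0.1, even a modest overlap with an existing function marks a child as redundant. Useful children are lost, and in this model that slows population transfer. The network would learn the delay and still score well, since the test curves would share it.

The protocol needs revising. In FMS90, omax is the minimum parent-child overlap at spawning as well as the maximum overlap with existing functions after back-propagation. Swinging to 0.9 would simply lose spawns to the first condition. Please generate the data at 0.5, after confirming on identical starting wavepackets that 0.4 and 0.6 give similar curves, and train on fewer examples if cost demands it.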